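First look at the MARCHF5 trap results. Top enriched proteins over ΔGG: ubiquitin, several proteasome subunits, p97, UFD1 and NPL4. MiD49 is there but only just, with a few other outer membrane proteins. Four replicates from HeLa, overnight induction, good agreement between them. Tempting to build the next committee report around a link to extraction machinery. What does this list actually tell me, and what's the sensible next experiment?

Most likely, it tells you that your trap is being ubiquitinated and degraded. The active fusion can conjugate to itself or enter ubiquitin chains, recruiting p97, UFD1, NPL4 and proteasomes, whereas ΔGG cannot be conjugated through its tail. That would be highly reproducible too. A functional extraction link is plausible, but this comparison cannot separate it from disposal of the bait. MiD49, a known substrate, suggests real trapping underneath.

1. Check residue 48 of the fused ubiquitin. If it is lysine, remake the trap and controls with K48R, since chains built there may send bait and trapped partners to the proteasome. The benefit varies by bait, and MARCHF5's own lysines can still carry chains, so check whether MiD49 rises and the machinery falls.
2. Run a 2, 4, 8 hour and overnight induction blot, and choose the earliest point with clear conjugates, ideally near endogenous expression.
3. Split that material between your current purification and a denaturing one, heating in 1% SDS with NEM and diluting tenfold before capture. Covalent targets should persist, while machinery bound to chains should drop away.
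4. Include a RING mutant and, ideally, an unrelated outer membrane ligase trap such as MUL1, both with K48R. The same machinery appearing with MUL1 would suggest a generic response.
5. Test surviving candidates by cycloheximide chase in MARCHF5 knockout and rescued cells.

For the committee, lead with MiD49 recovery and the outer membrane candidates. Keep extraction as a hypothesis, worth pursuing if endogenous MARCHF5 associates with p97 even after deubiquitinase treatment.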